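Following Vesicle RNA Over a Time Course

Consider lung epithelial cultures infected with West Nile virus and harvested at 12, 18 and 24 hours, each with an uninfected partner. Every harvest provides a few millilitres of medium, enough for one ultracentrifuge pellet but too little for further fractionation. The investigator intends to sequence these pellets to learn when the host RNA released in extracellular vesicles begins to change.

Virions pellet with vesicles, consuming reads and possibly contributing host RNA. They are more heat-sensitive, however. Add RNase A to clarified medium at 1 U/mL, without detergent, then heat at 56°C for one hour. Disrupted virions lose their RNA while surviving vesicles protect theirs. Heating alone removes detectable infectivity but leaves viral RNA traces. Spin at 3,000 × g for 15 minutes at 4°C and ultracentrifuge the supernatant, treating uninfected partners identically. The limited evidence concerns polymer precipitation, so first check spare pellets by plaque assay, viral RT-PCR and electron microscopy.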